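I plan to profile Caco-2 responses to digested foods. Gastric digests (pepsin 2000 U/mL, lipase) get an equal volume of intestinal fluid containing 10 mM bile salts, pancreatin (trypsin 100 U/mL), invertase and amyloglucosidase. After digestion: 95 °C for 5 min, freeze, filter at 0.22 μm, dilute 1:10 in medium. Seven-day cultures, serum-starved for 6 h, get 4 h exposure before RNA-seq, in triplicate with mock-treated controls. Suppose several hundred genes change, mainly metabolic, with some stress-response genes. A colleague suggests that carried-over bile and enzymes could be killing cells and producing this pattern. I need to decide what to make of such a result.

I start from the fact that simulated digestion was designed to break down food, with no need to keep cells alive. Neat digest could certainly strip a monolayer, and seven-day, serum-starved Caco-2 cells have neither mature differentiation, a mucus layer nor serum protease inhibitors to protect them. So I need to work out what actually reaches them.

Pepsin is already inactivated at intestinal pH. Five minutes at 95 °C should destroy most trypsin, lipase and carbohydrase activity, and any remainder is diluted tenfold. Detachment would require substantial surviving protease, which seems unlikely.

Bile salts do survive heating and filtration. However, 10 mM becomes 5 mM on mixing and about 0.5 mM in the medium, or 1 mM if the stated concentration means the final digest. Membrane damage from mixed, largely conjugated bile salts generally takes several millimolar, so I would not expect appreciable killing in four hours, even in these younger cultures.

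Could bile alter transcription without killing? It could, through receptors such as FXR, but a mock digest carried through the same steps largely cancels that contribution. I am taking mock-treated to mean this food-free digest, since medium alone would leave the two effects mixed.

I would read several hundred mainly metabolic changes as a real response to the digested foods. Some stress genes are unsurprising when starved cells receive nutrients, and do not by themselves indicate death. An LDH release measurement on parallel wells would document viability for your colleague, but cytotoxic carry-over is an unlikely explanation here.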